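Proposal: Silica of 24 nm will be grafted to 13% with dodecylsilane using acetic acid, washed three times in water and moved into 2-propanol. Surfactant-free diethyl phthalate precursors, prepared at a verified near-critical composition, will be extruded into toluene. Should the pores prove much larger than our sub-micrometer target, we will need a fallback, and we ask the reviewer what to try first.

Review: An off-critical mixture would be most people's first suspect, but you will have verified the composition. What the plan leaves uncontrolled is the liquid in which the particles finish their cleanup. Rinsing a fixed number of times does not guarantee neutrality, and a surface's resulting charge can matter even in the next solvent.

Your third wash will sit near pH 3, so expect pores of about 10 µm. Blaming the graft would cost you needless syntheses. Dried-film contact angles would hardly reveal the trouble, as they change little with pH.

Make your first fallback, or better your default, an adjustment before the alcohol. Titrate the washed aqueous dispersion with 0.1 M NaOH to pH 7–8, choosing 8 for your coverage, and then exchange twice into 2-propanol. The more ionized particles give domains about ten times finer, although the mechanism is unproven. Only if that disappoints should you vary coverage, starting with 17% at pH 7.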